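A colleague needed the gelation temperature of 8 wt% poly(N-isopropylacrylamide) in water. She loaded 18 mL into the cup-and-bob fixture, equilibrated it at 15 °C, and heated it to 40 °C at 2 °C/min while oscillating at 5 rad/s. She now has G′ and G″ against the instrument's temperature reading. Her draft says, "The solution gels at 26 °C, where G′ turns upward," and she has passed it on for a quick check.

Neither the number nor its label is established yet. One might treat 26 °C as an upper limit because samples lag during heating, but it could be too low. A sensor in a bob warmed through the solution may trail the liquid, and a 30-second delay would subtract 1 °C at her rate. That explanation is untested and results differ among laboratories, so she must find the direction on this instrument.

She should repeat the ramp at 0.2, 0.5 and 1 °C/min, using fresh portions because associations dissolve slowly. She should then plot onset against rate and accept only the slow range where it stops moving, going slower if necessary. A thermocouple in the liquid would check any offset.

The upturn should be called a pre-gel onset, once she confirms that it stays put over 1–30 rad/s. Chains can associate a few degrees before they gel, and before the solution clouds. To report gelation, she needs isothermal frequency sweeps that locate the temperature where tan δ = G″/G′ is independent of frequency.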